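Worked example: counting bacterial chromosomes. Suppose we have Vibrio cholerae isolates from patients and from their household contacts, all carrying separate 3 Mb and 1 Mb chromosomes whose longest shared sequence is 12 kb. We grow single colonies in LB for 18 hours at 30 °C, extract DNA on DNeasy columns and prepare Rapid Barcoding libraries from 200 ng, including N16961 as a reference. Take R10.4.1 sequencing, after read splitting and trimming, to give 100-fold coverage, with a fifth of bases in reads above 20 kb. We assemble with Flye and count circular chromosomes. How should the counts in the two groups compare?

If I got a wrong count while N16961 assembled perfectly, I would suspect the 12 kb shared sequence. Flye could join the chromosomes through it into one 4 Mb circle, and a reference lacking that repeat would not reveal the problem.

That error requires a shortage of reads crossing the repeat into unique sequence on both sides. Here, reads above 20 kb supply about 20-fold coverage. Allowing a kilobase of anchor at each end, roughly a third to a half of those covering a copy should span it, giving perhaps six to ten bridging reads per copy. That should normally resolve it, and the stated read lengths already account for column shearing and transposase fragmentation.

Could real fusion through the repeat occur during growth? It could in occasional cells, but it would have to take over much of a single-colony overnight culture to change the consensus, which is unlikely. Neither risk should depend on whether the donor was a patient or a contact.

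I expect two circular chromosomes, about 3 Mb and 1 Mb, in both groups and in N16961, with no difference in counts. I would check any isolated 4 Mb assembly against its repeat-spanning reads before believing it.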